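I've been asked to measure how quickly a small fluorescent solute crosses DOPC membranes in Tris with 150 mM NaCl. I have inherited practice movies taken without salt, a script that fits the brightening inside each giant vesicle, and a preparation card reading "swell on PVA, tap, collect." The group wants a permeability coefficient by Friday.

For a sphere, permeability is the filling rate constant times the radius divided by three. That assumes the whole surface faces the bath. A vesicle surrounded by others would fill partly through its neighbors, so I could get a convincing fit and a wrong coefficient.

Will the card give me lone spheres? It does without salt, but saline makes crowded, attached domes, and tapping would send them off as clumps. Sonicating would cost me size and introduce tubules, spoiling my area estimate too.

So I'll fix the preparation first. My patch is 5 cm², and at 1.3 µg/cm² it needs only 6.5 µl of 1 mg/ml lipid, evenly spread. After two hours of vacuum and an hour of swelling, I'll ease 200 µl in and out of a pipette just over the film, with no taps. A cut tip will carry the harvest to a casein-coated well.

That load has no measured yield behind it. I'll look for clean, separate rings before adding solute, and use less lipid if they're bunched.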